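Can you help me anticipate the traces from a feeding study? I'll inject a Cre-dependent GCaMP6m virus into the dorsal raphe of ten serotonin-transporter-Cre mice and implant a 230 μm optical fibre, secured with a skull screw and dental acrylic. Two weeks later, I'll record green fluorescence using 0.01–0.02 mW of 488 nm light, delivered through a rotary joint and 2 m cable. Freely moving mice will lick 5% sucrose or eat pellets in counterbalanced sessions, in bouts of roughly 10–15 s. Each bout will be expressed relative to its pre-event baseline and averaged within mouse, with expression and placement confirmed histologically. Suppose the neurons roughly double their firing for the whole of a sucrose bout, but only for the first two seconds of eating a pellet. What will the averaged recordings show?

GCaMP6m reports calcium, so the fibre sees pooled firing smoothed over roughly a second. Licking and chewing could alter light collection, but with a skull-fixed implant and rotary joint, those fluctuations should be small beside a population-wide doubling of firing, and irregular ones shrink with averaging.

Expect sucrose to produce a rise over the first second or two, a plateau throughout the 10–15 s bout, and a decline over a few seconds afterwards. Pellets should give a similar initial rise, peaking near two seconds at or somewhat below that plateau, then returning to baseline while eating continues. Fluorescence won't necessarily double, and the clearest difference will be sucrose's longer duration and larger area.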